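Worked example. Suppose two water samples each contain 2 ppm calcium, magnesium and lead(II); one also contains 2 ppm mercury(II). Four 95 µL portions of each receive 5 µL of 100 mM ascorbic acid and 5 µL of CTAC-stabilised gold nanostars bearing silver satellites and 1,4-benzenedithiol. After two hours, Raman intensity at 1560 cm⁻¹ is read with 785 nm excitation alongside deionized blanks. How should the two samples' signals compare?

Let's start with where the signal comes from. The 1560 cm⁻¹ band is a ring stretch of benzenedithiol, strongly enhanced where the silver satellites meet the gold. Anything that reshapes those junctions changes the intensity.

Now we add up the reagents. In 105 µL we have about 4.8 mM ascorbic acid and 9 µM mercury, a roughly 500-fold excess of reductant. Mercury(II) is reduced at the particles and amalgamates with the silver, deforming or consuming the satellites and degrading the hot spots. Its affinity for sulfur can also disturb the dithiol. With so little particle suspension, we expect 2 ppm to be a substantial dose.

Could the other metals do the same? Calcium and magnesium cannot be reduced here, and at roughly 50 and 80 µM they are far too dilute to aggregate positively charged particles. Lead can bind thiols, but ascorbic acid is too weak to deposit bulk lead, and lead cannot oxidise silver. It would have to wreck most of the hot spots to hide the difference, which is unlikely. All three are also present in both samples.

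Then we ask what else the supporting reagents do. Ascorbic acid brings the pH to a little above 3, but it also helps keep silver reduced. CTAC supplies chloride, which can assist silver etching and complex mercury, but the suspension is diluted about twentyfold, and mercury chlorides remain reducible. Any slow ageing from acid or surfactant dilution over two hours is shared by the blanks.

So we expect the mercury-containing sample to give a clearly lower signal at 1560 cm⁻¹, while the sample with only calcium, magnesium and lead stays close to the deionized blank. The exact size of the drop depends on particle loading and needs calibration.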